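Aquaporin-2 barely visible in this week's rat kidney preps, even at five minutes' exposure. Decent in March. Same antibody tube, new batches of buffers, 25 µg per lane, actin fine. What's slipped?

My best bet is the antibody tube has faded since March, with the new buffers next. Actin is abundant enough to hide either problem.

Run a March lysate beside this week's, in duplicate, and probe with the old tube and a fresh or borrowed one. If only the fresh antibody works, replace yours and aliquot it.

If only the March lysate works, suspect extraction or sampling. Check the lysis buffer's detergent and protease inhibitors, and include inner medulla, since cortex has much less AQP2. Heat at 60°C for 15 minutes, as boiling can aggregate it. If it stays faint, try never-heated lysate in sample buffer for 45 minutes at room temperature, since some membrane proteins can aggregate even with mild warming.

If everything is faint, remake the transfer buffer and TBST (0.1% Tween) and try fresh ECL. Look for 29 kDa plus a 35 to 50 kDa smear, and fall back on a medullary membrane fraction.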